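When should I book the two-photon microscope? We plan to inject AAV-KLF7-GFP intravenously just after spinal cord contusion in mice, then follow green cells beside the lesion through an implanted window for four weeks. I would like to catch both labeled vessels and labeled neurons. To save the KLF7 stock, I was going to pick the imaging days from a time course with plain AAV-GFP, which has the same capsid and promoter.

Run the time course with KLF7-GFP itself in contused mice, alongside the reporter. Cargo can transform the picture: seven days after mouse stroke, intravenous PHP.eB labeling is about half endothelial with plain GFP and about 1% endothelial with NeuroD1-GFP. That cargo could be helping trapped vector cross the vessel wall, or its cassette could be making too little GFP for vessels to show. The gap is only about fourfold on day 3, when the NeuroD1 vector still labels some endothelium. Should KLF7 in the cord follow suit, a reporter-based schedule would have you looking for green vessels after they had faded.

Use about three injured mice per vector at each of days 3, 7 and 28, keeping your intended dose, route and injection time. Include uninjured reporter mice to isolate the effect of contusion. In matched regions at the lesion edge, score GFP against CD31, NeuN and KLF7.

Then book vessel sessions and neuron sessions for the days on which the KLF7-GFP animals show each population.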